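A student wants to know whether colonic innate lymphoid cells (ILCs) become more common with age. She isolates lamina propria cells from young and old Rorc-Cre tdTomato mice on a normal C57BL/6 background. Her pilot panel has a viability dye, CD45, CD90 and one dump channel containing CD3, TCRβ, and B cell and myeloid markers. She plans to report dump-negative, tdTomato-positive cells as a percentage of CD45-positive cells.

**1. Why might her percentages be much too high?**

αβ T cells also carry tdTomato and greatly outnumber ILCs. Some lower CD3 and their receptor together, so they pass as dump-negative, and CD90 cannot distinguish them. They can account for roughly 40–80% of such a gate, although that range rests on limited evidence.

**2. What should she change?**

She should stain fresh samples with CD5 in its own channel, because CD5 stays high on T cells with little surface receptor. Within the live, single, CD45-positive, dump-negative, tdTomato-positive gate, she should keep only CD5-negative cells. A fluorescence-minus-one control and each sample's own T cells set the boundary. The CD5 plot belongs in her report.

**3. How should she calculate the frequencies for her age comparison?**

She should measure the CD5-positive fraction of the gate, f, in every mouse and multiply that mouse's apparent frequency by (1 − f). A borrowed or shared value will not do, since a difference in T cell leakage between ages could look like a change in ILCs.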